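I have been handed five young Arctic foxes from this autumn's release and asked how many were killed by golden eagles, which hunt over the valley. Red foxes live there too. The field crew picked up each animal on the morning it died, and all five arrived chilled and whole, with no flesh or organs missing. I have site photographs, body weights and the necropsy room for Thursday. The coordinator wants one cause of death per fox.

I should do a standard necropsy and assign each cause from the injuries that bled. That means photographing and examining each body, swabbing wound margins for DNA, and then skinning it. Talon punctures with surrounding hemorrhage will indicate an eagle, while paired canine marks with crushing and bleeding will indicate a mammal.

Could that miss eagle kills? It does when eagles and corvids have stripped a fox, because they eat the tissue that held the wounds. The best remaining clue may then be feathers in the mouth, presumably left when the fox bit back. But my five have no tissue missing. Any killing wounds are still there to be found, so I have no need for a separate class of probable kills resting on feathers.

I will cover the neck and shoulders as usual, since thick fur hides small holes, and then examine the organs and fat. If a fox has no injuries, I will look for disease or starvation. After comparing my findings with the site photographs, I can send a single count.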